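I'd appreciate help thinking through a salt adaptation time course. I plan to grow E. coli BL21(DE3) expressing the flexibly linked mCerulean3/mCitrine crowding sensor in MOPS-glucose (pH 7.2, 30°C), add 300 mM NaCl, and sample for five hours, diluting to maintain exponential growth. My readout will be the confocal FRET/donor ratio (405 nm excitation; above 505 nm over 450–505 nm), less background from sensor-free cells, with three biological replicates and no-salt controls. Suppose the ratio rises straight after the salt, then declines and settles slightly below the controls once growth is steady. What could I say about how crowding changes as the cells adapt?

Let's follow the sensor from ribosome to photon. It is translated, its two fluorophores mature, and growth dilutes it. The immediate rise comes too quickly for that pool to change, and fits water loss compressing existing sensors. Over hours, though, slower growth in salt could leave a larger fraction mature.

Could that explain our undershoot? Molecules with a dark donor contribute only through direct mCitrine excitation, which is weak at 405 nm. Better donor maturation therefore lowers the ratio only a little, roughly a percent for a modest growth change. Better acceptor maturation removes donor-only molecules and raises it. These effects partly cancel, so they matter mainly if our undershoot is itself only a percent or two.

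Next, the mature sensor could be cut or quenched. Cleavage would have to increase specifically in salt, and BL21 lacks Lon and OmpT, which makes that less likely. Cytoplasmic pH should recover long before our plateau, and mCitrine is fairly tolerant of both pH and chloride. Finally, we collect its photons, with some donor emission spilling above 505 nm. That fixed spillover shrinks percentage changes without reversing them.

We can say that effective crowding, as this sensor experiences it, rises on upshift, relaxes during adaptation and settles at or slightly below the unstressed level, with a reproducible undershoot favouring slightly below. This need not mean less macromolecule per volume, because the size and organisation of the crowders also affect compression. We should report the change as a ratio, alongside both growth rates.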